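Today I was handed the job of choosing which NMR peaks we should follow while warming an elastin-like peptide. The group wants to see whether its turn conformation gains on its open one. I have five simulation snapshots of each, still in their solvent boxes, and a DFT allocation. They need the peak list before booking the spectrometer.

Five snapshots means only five frozen water arrangements per conformation. Their scatter could bury most useful peaks, so I will strip the waters and use only COSMO. I can tolerate low amide proton shifts because a uniform bias leaves differences intact.

I cannot guess reporters from atom type, so I will test every nucleus, listing those whose means lie over 3.29 pooled standard deviations apart. I will run PPM first, since empirical prediction may match or beat DFT's separation. Experience elsewhere is inconsistent, so anyone using my list should compare hydrated and stripped versions of several residues.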